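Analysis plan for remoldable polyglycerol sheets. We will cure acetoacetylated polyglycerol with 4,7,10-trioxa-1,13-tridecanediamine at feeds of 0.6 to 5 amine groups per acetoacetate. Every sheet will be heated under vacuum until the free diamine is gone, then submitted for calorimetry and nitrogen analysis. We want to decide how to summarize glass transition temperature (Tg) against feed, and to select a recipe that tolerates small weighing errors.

Fit Tg as a rise followed by a plateau, and choose a feed just inside the level region. That model would mislead with 1,3-diaminopropane, whose singly attached molecules probably curl back onto their own enamines at high feed. The resulting six-membered aminals survive stripping and link no chains, so Tg falls despite stoichiometric nitrogen content. This diamine, however, has thirteen atoms between its nitrogens and would have to close an unfavorable sixteen-membered ring. Its pendant amines remain available to form crosslinks by transamination as the surplus leaves, so the ordinary analysis applies.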